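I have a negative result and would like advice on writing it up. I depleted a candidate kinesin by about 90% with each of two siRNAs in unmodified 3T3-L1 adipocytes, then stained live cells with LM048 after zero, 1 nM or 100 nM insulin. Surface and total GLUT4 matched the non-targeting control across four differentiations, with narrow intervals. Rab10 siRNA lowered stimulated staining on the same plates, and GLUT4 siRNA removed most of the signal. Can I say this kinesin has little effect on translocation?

Most people would first check depletion and the positive control, then report the effect with its confidence interval. That is the right approach here.

A negative knockdown needs more work when the readout is a tagged GLUT4 transgene. Such a reporter can localise properly and respond to insulin while barely registering knockdowns that affect the native protein. Its negatives must be retested in cells without the construct. Your adipocytes are unmodified, however, and LM048 detects their own GLUT4, so you have already made the measurement that would settle that doubt.

For each dose and differentiation, divide the knockdown signal by the non-targeting signal. Report the mean ratio and its 95% confidence interval for each siRNA, treating differentiations as the replicates. Show the depletion, total GLUT4 and both control knockdowns alongside.

You can conclude that about 90% depletion had little or no effect on surface GLUT4 under these conditions. Add the usual qualification that the remaining protein or a related motor could be sufficient, and go ahead with the write-up.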